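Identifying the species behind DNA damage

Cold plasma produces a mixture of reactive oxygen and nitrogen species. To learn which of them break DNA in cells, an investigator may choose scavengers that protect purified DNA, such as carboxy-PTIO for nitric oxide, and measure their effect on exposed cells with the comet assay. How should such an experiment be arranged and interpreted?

Begin by finding out what each scavenger does without plasma, since one that protects purified DNA can damage cells. In embedded human lymphocytes, carboxy-PTIO applied from a 1 mM stock in distilled water (30 minutes, 37 °C) produces about 60% comet damage, and exposure changes little. Comparing exposed groups alone would make it look like a poor protector. Laboratories report differing results, including no harm or reduced damage in other cells and assays, so test the system in use.

1. Run unexposed buffer, vehicle and scavenger samples and a positive control, using the cells, dose, embedding and incubation intended for exposure.
2. Compare uncorrected scores. Subtracting a high baseline makes a flat curve resemble complete protection.
3. Correct the vehicle if it scores above buffer.
4. If scavenger scores above vehicle, first try a lower concentration or shorter incubation. This may fail, so repeat the control and confirm that the new dose still protects plasmid.

Interpret protection normally for each scavenger whose unexposed control is clean. Where that control is high or absent, record its target's role in cells as undetermined.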